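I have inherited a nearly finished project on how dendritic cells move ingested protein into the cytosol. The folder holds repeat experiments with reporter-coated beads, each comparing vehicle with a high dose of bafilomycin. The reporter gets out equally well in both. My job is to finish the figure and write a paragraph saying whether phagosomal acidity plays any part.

What would I need before writing "pH independent"? I would need to know that the phagosomes stayed neutral, and nothing in this folder shows that. Even 0.5 µM bafilomycin can leave slight acidification, with escape continuing that ammonium chloride would stop. Labs differ on this and the evidence is limited, so I must test our cells.

I'll track matched pHrodo beads across the chase in untreated, vehicle and inhibited cells, staining on ice to exclude external beads and reading the cells live straight away. Dividing the rise from baseline under drug by the rise under vehicle gives me the residual response. An actual pH will take ionophores and known buffers.

Then I'll repeat escape with an ammonium chloride arm, maintaining the lowest dose that flattens the signal and checking that the reporter tolerates it. A block would only be suggestive, since the base also disturbs trafficking. Survival under both agents, with verified neutralisation, would justify independence within our sensitivity.

For now, my draft reads: "Strong acidification appears unnecessary, but a requirement for mild acidity cannot be excluded."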